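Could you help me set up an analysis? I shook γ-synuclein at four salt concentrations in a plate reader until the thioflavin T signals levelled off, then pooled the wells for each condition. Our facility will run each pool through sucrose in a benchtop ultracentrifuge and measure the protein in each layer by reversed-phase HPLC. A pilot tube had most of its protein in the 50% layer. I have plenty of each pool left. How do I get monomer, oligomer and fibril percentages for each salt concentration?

Measure fibrils by pelleting them in plain reaction buffer, and then use the gradient to divide the supernatant into monomer and oligomers. Dense synuclein oligomers can reach the 50% layer alongside fibrils, yet remain in the supernatant of a short spin without sucrose. HPLC of a whole-pool gradient would add the two together, overstating fibrils and understating oligomers.

For each salt concentration, proceed as follows.

1. Resuspend the pool without sonicating, and reserve some unspun.
2. Spin a known volume in its own buffer at 100,000g for 30 minutes, and lift off the supernatant.
3. Measure aliquots of supernatant and unspun pool by HPLC, dissolving both fully in the same denaturant. Supernatant concentration divided by total concentration is s.
4. Immediately load the remaining, undenatured supernatant on a 10–50% sucrose step gradient and spin at 113,000g for 4 hours. Run unspun pool, fresh monomer and preformed fibrils in parallel.
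5. Quantify every fraction, including the bottom, multiplying concentration by volume. The monomer control defines the monomer zone, usually 10% sucrose or less. The share of the supernatant gradient's recovered protein in that zone is m. Everything deeper counts as oligomer, even at 50%.
6. Report 100 × (1 − s) percent fibril, 100 × s × m percent monomer and 100 × s × (1 − m) percent oligomer.

These always total 100, so separately compare protein recovered with protein loaded. Inspect the bottom fractions from supernatant and unspun pool by negative-stain microscopy. If the former contains short fibrils, extend the first spin and confirm that it clears your fibril control. Inspect the pellet too, and call it pelletable material unless it is clearly fibrillar.

Small or unstable oligomers may score as monomer. Evidence for the dense ones comes mainly from one γ-synuclein variant, so measure all four conditions without carrying a correction from one to another.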